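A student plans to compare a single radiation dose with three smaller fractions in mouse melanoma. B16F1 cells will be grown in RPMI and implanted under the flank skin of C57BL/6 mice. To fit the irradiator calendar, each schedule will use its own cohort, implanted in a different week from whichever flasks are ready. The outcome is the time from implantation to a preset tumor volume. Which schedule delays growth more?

**1. How could a quick comparison credit the wrong schedule?**

It could mistake a weaker inoculum for better radiotherapy. In at least one intradermally injected B16F10 stock, cells that pellet black, as near-confluent cultures do, produce smaller day 12 tumors than pale cells. Whether B16F1 in RPMI does this under the skin is unknown, but each schedule here gets a different harvest.

**2. How should the cells be prepared?**

As a precaution, harvest before 80% confluence is exceeded, and check for a gray to white pellet and at least 95% viability. If this stock is black even when sparse, judge it by confluence. Randomize both schedules and untreated controls within each cohort.

**3. Can a culture that has darkened be used if it is highly viable?**

Viability does not settle the matter. To find out, implant equal viable numbers of dark and pale cells into about five mice each, and compare tumors on days 4 and 12. Accept dark cells only if they match over repeated batches. With no such evidence yet, the student should start a new vial.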